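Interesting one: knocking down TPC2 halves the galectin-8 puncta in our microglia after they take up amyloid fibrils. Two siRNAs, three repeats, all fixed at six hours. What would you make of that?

With two siRNAs and three repeats I'd believe the effect, and TPC2 could plausibly promote lysosomal damage. But my first bet would be that less amyloid reaches the lysosomes, since TPC2 regulates endolysosomal trafficking.

Test that with a one-hour pulse of labelled fibrils, distinguishing surface material with an antibody stain before permeabilisation. Measure internal amyloid, its overlap with LAMP1, and galectin-8 puncta in the same cells. Fix at 2, 6, 12 and 24 hours, because a single time point can't separate less damage from delayed damage or faster clearance. If the difference disappears at matched lysosomal load, you have an uptake or delivery phenotype.

If it persists, try a short LLOMe challenge at around 0.25 to 1 mM. Fewer puncta there too would suggest generally altered lysosomes, less cathepsin C activity to activate LLOMe, or weaker detection, so blot for galectin-8. A normal response points towards something specific to fibril handling. Compare cell counts in your existing images as well, since losing the most damaged cells can look like protection.

Co-stain for galectin-3 in both experiments and count it independently. Galectin-8 recruitment can depend on local calcium release, though whether TPC2 contributes is unknown. If galectin-3 holds or rises, suspect weaker galectin-8 recruitment, and check leakage of preloaded dextran, since galectin-3 can miss small lesions.

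To tie it to channel activity, rescue with siRNA-resistant TPC2 alongside a pore-dead mutant. If your microglia tolerate that poorly, adding tetrandrine or Ned-19 after uptake is quicker, though neither is very selective. Less damage at equal load, confirmed with dextran and restored only by functional TPC2, would be a strong result.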